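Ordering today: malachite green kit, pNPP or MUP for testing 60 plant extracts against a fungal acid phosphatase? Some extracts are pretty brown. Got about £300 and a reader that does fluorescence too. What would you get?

I'd get MUP, plus some 4-methylumbelliferone (4-MU) standard and black plates, which should fit within £300. It's sensitive enough to let you use dilute extracts. Brown colour overlaps the 405 nm pNPP reading and often deepens in alkali, while malachite green picks up the extracts' own phosphate.

1. Run 100 µL reactions in acetate at about pH 5, with MUP near its Km (try 10 µM to 1 mM to find it) and 0.01% Triton X-100.
2. Test extracts at 10 and 100 µg/mL in duplicate, alongside solvent controls and molybdate or vanadate as a known inhibitor.
3. After 20 minutes, stop with an equal volume of 0.5 M sodium carbonate and read at about 360/450 nm.
4. Give each extract a blank with MUP but no enzyme, to catch its own fluorescence and phosphatase activity. Also spike a well with 4-MU, because brown extracts can quench the signal and look like inhibitors. Correct modest losses, and dilute further if you lose more than about 30%.

Tannins are the likeliest source of uninteresting hits, so retest positives with 0.1 mg/mL BSA or after PVPP treatment. If there's money left, add a little pNPP. With individual colour blanks, it makes a useful second check and is the better choice for strongly fluorescent extracts.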